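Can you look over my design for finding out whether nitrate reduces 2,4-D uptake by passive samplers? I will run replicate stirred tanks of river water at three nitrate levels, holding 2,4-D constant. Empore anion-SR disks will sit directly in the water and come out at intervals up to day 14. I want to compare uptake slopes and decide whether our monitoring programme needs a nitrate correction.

Put a 0.2 µm polyethersulphone membrane over the disks in every treatment. Without it, they can start deteriorating physically after about a week in tanks of river water, although this hasn't been documented systematically. Your later disks might still yield good extracts but be hard to handle. Bare disks can also vary more and level off sooner, which could obscure a nitrate effect. The membrane won't noticeably delay 2,4-D uptake.

Use one disk lot, and match stirring and temperature across tanks. Fit collected mass against time over the linear portion, normally up to half of equilibrium. Divide each slope by the measured water concentration, then compare these sampling rates across nitrate levels.

If your programme must use bare disks, the correction needs to come from bare disks too. In that case, first expose both kinds in your tanks, and inspect, dry and elute a few of each on days 4, 7 and 14. Keep the main experiment within the period when they remain sound and sample linearly.

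Otherwise, use covered disks for both the nitrate experiment and the monitoring.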